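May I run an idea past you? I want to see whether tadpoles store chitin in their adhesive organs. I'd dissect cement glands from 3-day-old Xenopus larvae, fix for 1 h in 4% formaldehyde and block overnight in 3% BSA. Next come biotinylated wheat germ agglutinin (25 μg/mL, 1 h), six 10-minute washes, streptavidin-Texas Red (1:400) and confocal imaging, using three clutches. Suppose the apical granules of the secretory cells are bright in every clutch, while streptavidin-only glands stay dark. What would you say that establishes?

If I imagine this ending in a mistaken claim of chitin, with every clutch bright and every control dark, I have to ask which step went unchecked. The streptavidin-only glands deal with endogenous biotin, autofluorescence and sticking of the detection reagent. They show that the signal needs the lectin, but say nothing about what the lectin has bound.

Wheat germ agglutinin does bind chitin, but it also binds N-acetylglucosamine and sialic acid on ordinary glycoproteins. For that to mislead me, the granules would need a dense supply of those sugars, and a cement gland is just where I would expect one. Its cells pack their apical granules with heavily glycosylated, mucus-like secretion. That material could readily supply the entire signal, reproducibly, without any chitin. BSA blocking and long washes would not remove it, because this is real lectin binding. Competition with free sugar would not settle the matter either, since it would displace the lectin from both kinds of target.

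I would therefore say the result establishes that the apical granules contain WGA-binding glycoconjugates, most likely mucin-type glycoproteins, and leaves chitin storage unproven. To test for chitin, I would use a labelled chitin-binding domain probe on permeabilised glands or sections, and ask whether purified, protease-free chitinase removes the signal compared with buffer and inactivated enzyme. A known chitinous sample processed alongside would show that both probe and digestion work. If that came out positive, I would seek chemical confirmation, such as chitobiose released by digestion, before claiming that the glands store chitin.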